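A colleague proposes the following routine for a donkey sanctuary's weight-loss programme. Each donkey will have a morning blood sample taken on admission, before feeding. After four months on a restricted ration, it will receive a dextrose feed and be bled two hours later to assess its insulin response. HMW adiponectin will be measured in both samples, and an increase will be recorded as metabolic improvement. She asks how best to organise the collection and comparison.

I would change the final visit by adding a draw before the dextrose feed. In horses and ponies taken together, median HMW adiponectin is about 20–50% higher two hours into an in-feed glucose test, with no detectable shift in total adiponectin. Donkeys may or may not respond alike, but if they do, this schedule could credit the ration with a rise that occurred that morning.

Withhold hay and concentrates for three hours at both visits, then collect the adiponectin sample before offering anything. Keep the two-hour tube for insulin. Do not borrow a correction factor from horses, because even among horses and ponies the change varies and around a third show no rise.

To learn whether timing matters in donkeys, run each animal's pre-feed and two-hour plasma on one plate, using an assay validated for the species. Calculate the mean within-animal difference and its confidence interval, and set these beside the improvement you hope to report. Only a narrow interval around zero would show that timing matters little for group averages. Judge the programme on the two resting samples.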